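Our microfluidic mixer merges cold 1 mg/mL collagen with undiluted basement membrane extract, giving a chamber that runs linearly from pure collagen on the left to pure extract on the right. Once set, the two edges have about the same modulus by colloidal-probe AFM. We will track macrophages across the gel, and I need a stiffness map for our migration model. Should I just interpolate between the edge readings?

Interpolating would probably hide a soft trough. Your chip blends by volume, so both networks are diluted in between, and modulus falls faster than concentration. The weakened extract cannot compensate for a thinning, disconnected collagen mesh. Expect stiffness to persist about a quarter of the way from the collagen side, then sink below both edges from halfway to three-quarters across. Those positions are only loosely established, so indent along the full width in at least three gels. Use that map, and treat migration through any trough as reflecting both mechanics and ligands.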